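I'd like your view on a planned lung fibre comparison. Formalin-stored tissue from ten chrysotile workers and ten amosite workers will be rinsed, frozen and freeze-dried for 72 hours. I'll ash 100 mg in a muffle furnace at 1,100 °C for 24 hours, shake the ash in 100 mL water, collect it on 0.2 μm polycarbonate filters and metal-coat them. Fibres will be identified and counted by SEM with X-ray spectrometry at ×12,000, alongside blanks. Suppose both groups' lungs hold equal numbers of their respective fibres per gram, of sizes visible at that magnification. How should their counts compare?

Equal burdens will give equal counts only if both minerals survive preparation equally well. A fibre first sits in formalin, is rinsed and frozen, and then spends three days under vacuum. Chrysotile may lose a little surface magnesium or have some bundles loosened, but its structural hydroxyl groups remain bound. These steps are unlikely to change the comparison much.

The furnace is far harsher. As the temperature passes roughly 550–750 °C, chrysotile loses its hydroxyl groups and its rolled layers collapse. Near 800 °C it recrystallises as forsterite, with enstatite forming at higher temperatures. Amosite holds its structure somewhat longer, but it also oxidises and breaks down into iron oxides, silica and pyroxene-type products. After 24 hours at 1,100 °C, neither is still the original asbestos mineral.

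Heated fibres can keep their outline and approximate elemental ratios, so SEM might still count some remnants. Here, however, they spend that day touching lung ash rich in sodium, potassium and phosphate, which can melt, react with silicates and fuse them into clumps. The brittle survivors are then shaken in water, where they can snap into extra fragments or crumble below the counting criteria. Thin chrysotile fibrils are especially likely to disappear, whereas thicker amosite fibres have a better chance of leaving recognisable rods. The blanks would reveal none of this loss.

The counts should therefore not be expected to match. Chrysotile will most likely be severely undercounted, possibly to near blank levels, making the amosite group appear more heavily burdened even though its count is also unreliable. The size of the gap cannot be predicted. The furnace step should be replaced with low-temperature oxygen plasma ashing or hypochlorite digestion, with recovery checked on control lung spiked with each mineral before the workers' tissue is used.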